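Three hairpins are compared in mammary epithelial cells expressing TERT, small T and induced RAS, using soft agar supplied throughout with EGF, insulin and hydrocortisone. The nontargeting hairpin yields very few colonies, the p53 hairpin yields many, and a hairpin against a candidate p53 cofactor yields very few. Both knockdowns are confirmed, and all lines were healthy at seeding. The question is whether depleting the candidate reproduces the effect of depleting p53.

Seeding N cells with colony-forming probability p gives about Np colonies, so a hairpin's expected effect is N × (p for that hairpin − p for the control). When continuous supplements raise the control probability toward that of p53-depleted cells, this difference collapses, and three initial days without them can restore it. Here the control probability is low and p53 depletion clearly raises it, so that masking is absent. Divide counts by N and compare across independent platings as usual. Candidate depletion does not reproduce p53 depletion under these conditions.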